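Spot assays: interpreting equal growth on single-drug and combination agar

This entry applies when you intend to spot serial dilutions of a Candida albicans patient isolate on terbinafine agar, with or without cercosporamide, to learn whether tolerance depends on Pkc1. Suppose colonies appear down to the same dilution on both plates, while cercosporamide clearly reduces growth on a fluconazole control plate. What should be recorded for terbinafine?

A negative combination result can reflect the particular pair of compounds even when the inhibitor's target matters. In one clinical C. albicans isolate in YPD, cercosporamide strengthens two ergosterol synthesis inhibitors, fluconazole and fenpropimorph, yet fails with terbinafine. Staurosporine strengthens each of them, and laboratory strains lacking PKC1 are terbinafine-hypersensitive. Your fluconazole plate shows only that cercosporamide works with fluconazole.

That pattern comes from liquid culture, so check it on agar as follows.

1. Choose doses at which each compound alone spares most growth.
2. Pour vehicle, cercosporamide and staurosporine agar, each with and without terbinafine, and spot them together.
3. Score each terbinafine plate against its antifungal-free counterpart.
4. For a broth reference, combine staurosporine at 37.5 ng/mL with terbinafine at 2 µg/mL in YPD, include each alone and vehicle, and measure OD600 after 48 hours at 30°C.

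Because staurosporine has many kinase targets, firm attribution takes genetics. If it alone enhances terbinafine, record Pkc1 as a remaining candidate and proceed to deletion and restoration.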